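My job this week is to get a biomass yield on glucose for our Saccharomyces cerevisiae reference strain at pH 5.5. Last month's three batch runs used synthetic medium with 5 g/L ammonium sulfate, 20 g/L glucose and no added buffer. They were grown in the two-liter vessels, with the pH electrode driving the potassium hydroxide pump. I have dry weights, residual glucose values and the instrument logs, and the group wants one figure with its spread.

A hasty verdict would reject these runs as acidified and spend a week repeating them in a different medium.

Unbuffered ammonium cultures do sink to the mid-threes when nothing corrects them, as in an unattended flask. There I would use 2.5 g/L each of ammonium sulfate and urea with very dilute citrate-phosphate, because the opposing nitrogen effects remove much of the drift without the growth costs of urea alone or strong neutral buffer.

These vessels, though, had an electrode controlling a base pump. Acid was neutralized as it appeared, so the ordinary medium was the right choice and I can use the data.

I'll look over the logs as usual to confirm that the setpoint held. For each run, I'll convert concentrations to total grams, allowing for added base and withdrawn samples. Then I'll divide dry biomass formed by glucose consumed, using the same endpoint in every run, at glucose exhaustion. I'll report the mean and standard deviation of the three yields in grams per gram, for pH 5.5.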